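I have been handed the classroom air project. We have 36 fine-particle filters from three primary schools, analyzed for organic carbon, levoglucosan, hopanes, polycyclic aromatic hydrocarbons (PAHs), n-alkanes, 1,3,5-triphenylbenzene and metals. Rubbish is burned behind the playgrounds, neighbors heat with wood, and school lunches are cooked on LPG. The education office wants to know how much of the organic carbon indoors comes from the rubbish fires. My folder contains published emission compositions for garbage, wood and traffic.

A quick answer from those three profiles could blame the rubbish fires for too much. LPG adds little organic carbon (OC), but that carbon can be very rich in PAHs. If my chemical mass balance has no gas source, something else must explain them, and garbage is a candidate. Triphenylbenzene (TPB) will not prevent this, since it is only one uncertainty-weighted constraint.

Each marker is fitted as C_i = Σ_j F_ij S_j, with F the marker-to-OC ratio and S the source OC. Taking over a PAH costs garbage roughly S_gas × F_gas/F_garbage in extra OC. Losing a source worth a percent or two could thus inflate my answer by about half.

Here is my order of work.

1. I will put LPG in the base run, substituting natural gas if necessary, and screen other minor sources by their share of each marker, F_ij S_j/C_i.
2. I will fit TPB alongside PAHs, odd and even n-alkanes and the other markers, then read the modified pseudo-inverse normalized matrix to learn what drives garbage.
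3. I will check collinearity and state that any excluded source's OC may be unapportioned or assigned elsewhere.
4. I will remove only gas and compare every source. R² and χ² may hardly move, so fuel use and marker residuals must inform the choice. Overpredicted TPB would suggest garbage is absorbing another source, even if unapportioned OC falls.
5. I will swap garbage and wood profiles individually, keeping to plausible local fuels.
6. I will compare TPB with fine-particle antimony, expecting only moderate correlation, and report the base estimate with its sensitivity range.

The evidence for the effect's size is limited and comes from outdoor air, so my paired runs must establish it for classrooms. I can drop gas if it explains little of every fitted marker.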